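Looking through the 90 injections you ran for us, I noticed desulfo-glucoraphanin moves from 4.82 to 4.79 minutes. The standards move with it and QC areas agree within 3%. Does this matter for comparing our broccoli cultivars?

No, it doesn't affect your comparison. A shift of 0.03 minutes is under two seconds, or about 0.6%, which is normal over 90 injections and usually reflects tiny changes in column temperature or mobile phase.

The standards move with the sample peak, so the identification holds, and QC areas agreeing within 3% show that the measurement stayed stable across the run. Nothing needs correcting or rerunning, so you can compare the cultivars using the values as they are, judging differences against the variation among your biological replicates.

For your methods, you could write: "Desulfo-glucoraphanin eluted at 4.79 to 4.82 minutes, matching the standard, and QC peak areas agreed within 3% across 90 injections."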